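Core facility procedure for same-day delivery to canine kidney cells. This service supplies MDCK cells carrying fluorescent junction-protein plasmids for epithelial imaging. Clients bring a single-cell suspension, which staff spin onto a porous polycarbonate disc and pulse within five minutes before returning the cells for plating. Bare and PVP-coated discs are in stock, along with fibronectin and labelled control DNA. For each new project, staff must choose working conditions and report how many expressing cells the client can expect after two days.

1. Prepare alumina-coated discs before optimising pulses. Apply about 12 nm by atomic layer deposition at 90 °C. The centrifuge alone cannot be trusted to seal cells onto pores. At short delays, INS-1 cells take up little plasmid on either stock surface, or apparently on fibronectin, but far more on alumina, probably because they adhere quickly.

2. Use 200 nm nominal pores at about 0.6% porosity, because larger pores increase death and fewer pores leave cells unserved. Coating reduces the diameter by twice its thickness. Estimate pores per cell as porosity fraction × (cell diameter / pore diameter)², which is about 22 for a 12 µm cell.

3. Pilot each candidate surface with alumina as the positive control. The advice rests on a single beta-cell line, so MDCK efficiencies must be measured here. Match the service's real delay, because success after overnight attachment does not predict success after minutes.

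4. Centrifuge about 2,700 cells/mm² at 200g for one minute to bring them onto the disc. Rest it on 0.2 mg/ml labelled plasmid in water.

5. Space the electrodes 0.5 mm apart and start with two 40-second trains of 200 µs, 28 V pulses at 40 Hz. Add untreated and no-plasmid pulsed samples to separate electrical damage from DNA effects.

6. Quantify the label immediately, which distinguishes failed entry from failed expression. If it is weak, inspect a spare disc over five hours before turning up the voltage, as clumping suggests poor surface adhesion. Where more uptake is needed, use alumina nanostraws and coat the floor between them too.

7. Plate a known cell number and report both expression and absolute count at 48 hours, because detached cells escape viability staining. If plasmid-treated counts are low, try less DNA. The link between dose and toxicity is only correlational, and uneven delivery means that more cells may stay negative.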